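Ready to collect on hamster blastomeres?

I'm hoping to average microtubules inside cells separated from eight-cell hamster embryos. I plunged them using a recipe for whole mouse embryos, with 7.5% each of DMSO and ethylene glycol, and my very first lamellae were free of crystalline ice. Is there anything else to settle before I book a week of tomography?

Accepting those first grids could lock in needlessly weak contrast. Surplus cryoprotectant hampers particle alignment, and ice checks never flag it. Your recipe is about triple what isolated 6/8-cell mouse blastomeres require: 2.33% of each vitrifies them reliably, though 1.75% falls short.

That threshold isn't established for hamster, so freeze well-spaced cells at, say, 3.5%, 2.33% and 1.75% of each, going higher if all fail. Inspect several lamellae per dose and collect at the lowest that stays reliably vitreous. Confirm the contrast benefit using images of similar thickness and defocus.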